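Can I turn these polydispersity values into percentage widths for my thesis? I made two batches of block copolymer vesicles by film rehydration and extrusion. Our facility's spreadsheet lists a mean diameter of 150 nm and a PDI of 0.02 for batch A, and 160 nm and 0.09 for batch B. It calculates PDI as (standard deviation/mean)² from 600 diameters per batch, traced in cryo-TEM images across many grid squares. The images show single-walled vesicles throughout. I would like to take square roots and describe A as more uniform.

Yes, take the square roots and report A as more uniform.

This conversion causes trouble when PDI comes from dynamic light scattering. There, the number is inferred from slight curvature in an intensity-weighted correlation decay, so aggregates can inflate it and small particles can go unnoticed. Your values were calculated from individually measured diameters. Taking the square root simply recovers the relative standard deviation of those measurements. The images also establish morphology, and cryo-TEM avoids the deformation caused by drying.

1. Convert each index to a relative width. For A, √0.02 is about 0.14, or 14%. For B, √0.09 is 0.30, or 30%. Use the unrounded spreadsheet values for your final figures.

2. Multiply by the mean to obtain the standard deviation. This gives about 21 nm for A and 48 nm for B.

3. Rank the batches by relative width. A has about half the spread of B. With 600 vesicles in each, that gap is far larger than the counting uncertainty. The percentages are the same whether you express size as radius or diameter.

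4. Choose the description. For block copolymer vesicles, 14% can fairly be called relatively narrow, while 30% is broad.

5. Plot both histograms with the same bins and axes, and put a representative micrograph beside each.

6. State the technique, the number counted and the definition of PDI, so that readers know these are number-weighted distributions. Make clear that any ± value is a standard deviation.

You could write: "Cryo-TEM gave diameters of 150 ± 21 nm for A and 160 ± 48 nm for B (mean ± standard deviation, 600 vesicles each). Batch A was more uniform, with a relative spread of 14% compared with 30%."

The data you already have support that statement, and you need no further measurement to make it.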